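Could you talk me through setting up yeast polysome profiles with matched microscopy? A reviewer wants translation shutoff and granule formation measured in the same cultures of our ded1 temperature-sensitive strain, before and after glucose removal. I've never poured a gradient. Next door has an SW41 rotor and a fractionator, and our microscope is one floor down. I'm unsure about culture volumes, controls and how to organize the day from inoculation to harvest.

Split each culture for both readouts, and rehearse once with your neighbours.

- The day before, inoculate 250 ml each of mutant and parent at 25°C. Layer 10 to 50% sucrose gradients in five steps and refrigerate overnight.
- At OD600 0.5, shift half into prewarmed 37°C medium for about 10 minutes, since an hour can itself suppress granules. In rehearsal, check that the fed mutant loses polysomes and the starved parent still makes granules. Otherwise, try an hour at 33°C.
- Filter 50 ml portions into temperature-matched medium with or without glucose for ten minutes, staggering samples.
- Fix 1 ml in 3.7% formaldehyde for imaging later, having checked that fixation preserves your foci.
- Harvest the rest by filtration and freeze in liquid nitrogen.
- Lyse cold in polysome buffer with 100 µg/ml cycloheximide. Keep it away from imaging samples, as it blocks granules.
- Spin ten A260 units at 39,000 rpm for 2.5 hours at 4°C, then compare polysome/monosome ratios. Eight samples need two spins.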